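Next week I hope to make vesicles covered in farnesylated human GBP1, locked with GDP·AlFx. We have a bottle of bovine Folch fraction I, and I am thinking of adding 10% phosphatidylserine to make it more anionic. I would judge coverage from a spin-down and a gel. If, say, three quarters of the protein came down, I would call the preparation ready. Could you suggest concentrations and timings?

Order Avanti porcine brain polar lipid (BPL) first, because it gives stable coats. With Folch, GBP1 mostly polymerizes off the membrane, and those polymers could supply your entire pellet. Adding 10% phosphatidylserine does not rescue binding, nor does 10% PI(4,5)P2, so simple lack of charge isn't the trouble. Experience with these extracts varies among labs, which makes your bottle worth testing alongside.

Combine 10 µM GBP1 with 0.5 mg/ml of 100 nm extruded vesicles in buffer containing magnesium. Make one tube with BPL, one with Folch and one with the vesicles omitted. Give each 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. After a tenfold dilution, examine them by negative-stain electron microscopy. You want a border about 30 nm deep hugging each vesicle. Discs around 60 nm wide, or stacks, are free polymers.

If both lipids are bare, try fresh ones when the vesicle-free tube has polymers, and check farnesylation and activation when it doesn't. If Folch shows the border, use your bottle. If only BPL does, use BPL.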